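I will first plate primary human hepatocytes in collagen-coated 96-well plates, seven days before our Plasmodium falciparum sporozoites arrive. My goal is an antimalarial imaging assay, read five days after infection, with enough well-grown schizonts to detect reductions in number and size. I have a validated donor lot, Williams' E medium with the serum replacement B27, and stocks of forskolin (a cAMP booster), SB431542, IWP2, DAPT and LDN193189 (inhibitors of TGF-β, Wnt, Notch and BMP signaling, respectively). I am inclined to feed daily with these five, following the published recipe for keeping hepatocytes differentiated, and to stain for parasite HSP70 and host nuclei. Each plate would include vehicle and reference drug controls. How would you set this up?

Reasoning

Seven days before infection and five afterward is a long time for primary hepatocytes on collagen. In basic medium they risk dedifferentiating and losing permissiveness before the sporozoites arrive, so simply omitting all five compounds is unattractive. The validated lot makes donor suitability a small concern, and day five is a sensible endpoint, since falciparum schizonts should be easily visible with HSP70 and will not yet have ruptured.

The recipe, however, is meant to preserve hepatocyte identity, and this assay also needs rapid parasite growth. A schizont builds thousands of nuclei and their membranes from host glucose and lipids. Forskolin raises cAMP, mimicking fasting, which drains glycogen, promotes glucose export and restrains lipid synthesis. Continuous exposure to that, plus several inhibitors with possible effects on the parasite, could give healthy-looking monolayers containing plenty of undersized schizonts. Vehicle wells would share the stunting, and a reference drug could still clear parasites, so the plate controls might pass while the window for size reduction narrowed.

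Would withdrawing everything at infection solve it? That removes direct exposure, but the host's metabolic state may linger, and dedifferentiation could resume during growth. I would rather keep the least intervention likely to preserve permissiveness. B27 already supplies insulin, lipids and antioxidants. Among the five, IWP2 seems the best candidate, because it blocks secretion of Wnt ligands that can push cultured hepatocytes toward a regenerative state, without imposing a fasting signal or adding a kinase inhibitor. I cannot establish from mechanism alone that it will suffice.

I would feed daily with Williams' E, B27 and IWP2 alone, from plating through readout, keeping your staining and drug controls. I am moderately confident that the full cocktail risks smaller schizonts, and less sure of the best replacement. On the first infection, I would therefore include a few wells with all five compounds and a few with B27 only, comparing both schizont counts and areas before committing to screening.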